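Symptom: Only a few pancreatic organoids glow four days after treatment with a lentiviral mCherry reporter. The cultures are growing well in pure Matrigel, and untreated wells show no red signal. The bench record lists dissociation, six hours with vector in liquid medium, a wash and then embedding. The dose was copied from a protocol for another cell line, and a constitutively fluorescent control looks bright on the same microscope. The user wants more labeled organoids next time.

Titrate the vector on freshly dissociated cells, using several doses and a vector-free control. Choose the lowest dose that gives enough labeling with healthy growth, and check the stock's titer if all doses fail. The matrix is the suspect when lentivirus is added over set Matrigel, which blocks nearly all transduction. In that case, embedding in equal parts Matrigel and 0.5 wt% alginate microgels restores access. Here exposure took place in liquid before embedding, so no gel stood in the way. Keep the Matrigel and troubleshoot this as an ordinary transduction.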